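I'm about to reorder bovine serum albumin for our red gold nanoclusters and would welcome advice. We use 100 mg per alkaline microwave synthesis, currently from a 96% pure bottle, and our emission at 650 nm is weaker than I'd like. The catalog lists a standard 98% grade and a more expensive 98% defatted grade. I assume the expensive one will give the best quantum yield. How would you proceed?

Buy the standard 98% grade if you will use it unmodified. The extra purity brings your largest improvement, whereas defatting removes fatty acids that help the clusters shine.

For maximum yield, take the defatted grade and supply six equivalents of palmitic acid. Your 100 mg needs 2.3 mg, which is 154 µL of a 15 mg/mil ethanolic solution, stirred in before or straight after synthesis. Expect that grade to brighten by about one quarter. Support comes from only one supplier and recipe, so reserve a portion with matching ethanol and read both together.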